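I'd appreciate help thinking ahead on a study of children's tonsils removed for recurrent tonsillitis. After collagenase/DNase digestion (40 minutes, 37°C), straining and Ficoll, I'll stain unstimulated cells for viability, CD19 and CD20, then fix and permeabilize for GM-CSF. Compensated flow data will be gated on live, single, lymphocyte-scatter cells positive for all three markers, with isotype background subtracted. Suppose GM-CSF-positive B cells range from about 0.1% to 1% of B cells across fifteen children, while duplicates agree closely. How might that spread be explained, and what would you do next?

The natural reading is that the children really differ. Tonsils vary with age, time since the last infection, resident bacteria and recent treatment, and a tenfold range in a small, activation-dependent population is unsurprising.

With cells this rare, I would ask whether counting noise or background could produce the spread. If you collect 100,000 B cells, your range is about 100 to 1,000 events, with counting errors of roughly 10% and 3%. Your close duplicates also argue against noise. Viability and singlet gating and isotype subtraction deal with the main sources of false positives, and the digestion is the same for everyone. Leftover background could blur values near 0.1%, but is unlikely to create the whole range.

Real variation between the tonsils is therefore the best explanation. Next, I would relate the frequencies to age, episode count, time since the last episode and antibiotic use, treating fifteen children as exploratory. Adding IgD, CD27 and CD38 would show whether high values reflect expansion of one B cell subset.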